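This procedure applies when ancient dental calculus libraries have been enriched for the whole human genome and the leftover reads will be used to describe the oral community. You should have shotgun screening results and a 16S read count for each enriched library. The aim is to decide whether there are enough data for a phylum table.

1. Multiply the enriched 16S count by the shotgun OTU assignment rate, then by 0.5, because capture can halve assignment.
2. Keep that discount despite steady 16S percentages, longer human fragments or human content below 1%, because the loss can accompany all three.
3. Process several libraries identically with and without capture, and substitute your own ratio of assignment rates, because the default has little testing behind it.
4. Compare each pair at equal assigned counts before rejecting low-yield libraries, because the remaining reads generally give similar phylum proportions.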